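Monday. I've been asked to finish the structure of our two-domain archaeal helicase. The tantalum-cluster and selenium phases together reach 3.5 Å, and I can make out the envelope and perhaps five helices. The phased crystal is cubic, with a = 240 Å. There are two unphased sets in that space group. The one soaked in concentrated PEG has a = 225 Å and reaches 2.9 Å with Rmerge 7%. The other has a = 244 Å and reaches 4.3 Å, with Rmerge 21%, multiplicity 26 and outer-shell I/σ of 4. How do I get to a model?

Cross-crystal averaging should help, and the choice of first partner matters most. The PEG crystal offers the most independent information, but its edge is over 6% shorter and its volume nearly 18% smaller. The domains could have twisted. Averaging needs matching density and a nearly correct operator, and I have no reliable masks or operators for separate domains.

So I'll start with the 244 Å crystal, which differs by 1.7%. That can be enough to add information. Its Rmerge is inflated by multiplicity: Rpim ≈ Rmerge/√(multiplicity − 1) = 21%/5, or about 4%, and its I/σ is healthy.

First I'll run density modification on the experimental map, place the tentative helices and build a mask around them. After checking that the indexing is consistent, I'll give DMMULTI only amplitudes and sigmas for the partner. The molecule will start in the same orientation and position relative to the symmetry axes, and I'll let that near-identity operator refine.

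I'm looking for better connectivity and enough new secondary structure to recognise the fold, assign domains and dock homologues roughly. I shouldn't expect side chains, and one domain may remain poor.

Only then will I turn to the PEG crystal. I'll cut out each domain's averaged density and use the pieces as separate molecular-replacement models, since density can find a domain that my crude coordinates would miss. If one searches badly, I'll suspect a hinge within it. I won't dismiss a top hit with a Z-score near 6 if it adjoins the confidently placed domain.

Finally, I'll calculate phases from the combined solutions, build fully only if both domains are interpretable, and confirm with Rfree.

The evidence for this order is slim, and these percentages aren't cut-offs. I can cheaply check it by averaging with each partner separately and comparing the maps.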